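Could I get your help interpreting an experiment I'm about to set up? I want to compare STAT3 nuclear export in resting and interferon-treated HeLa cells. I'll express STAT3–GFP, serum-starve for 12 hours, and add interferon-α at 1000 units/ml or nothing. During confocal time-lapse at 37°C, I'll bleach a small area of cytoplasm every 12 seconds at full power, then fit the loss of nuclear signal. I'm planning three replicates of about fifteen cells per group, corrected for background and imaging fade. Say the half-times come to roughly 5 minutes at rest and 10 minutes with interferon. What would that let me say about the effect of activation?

If I imagine this comparison turning out wrong despite good background and fade corrections, I look at the steps those corrections can't see. A nuclear molecule must reach a pore, leave, and then be bleached before it returns.

Could interferon simply slow movement within the nucleus? Activated STAT3 does bind DNA and can gather in nuclear bodies. But even at a slow effective diffusion coefficient of 1 μm² per second, reaching the envelope takes roughly ten seconds or less. Adding five minutes would require a drastic slowdown or long-lived binding. Transcription factors mostly exchange on chromatin within seconds, so poor mixing is unlikely to explain the difference. Binding could still reduce the fraction available for export, but I would count that as a mechanism of nuclear retention.

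Re-import deserves a closer look, because interferon could send exported molecules back before the laser catches them. If the cytoplasm bleaches with a half-time of about a minute, I roughly estimate that import would need to rise five- to tenfold to double the nuclear half-time alone. Repeated full-power bleaching of a mobile protein should keep the cytoplasmic pool low, so I expect a modest contribution. The same movies will show this: the cytoplasm far from the spot should darken well ahead of the nucleus in both groups. If the two fade together, the fit no longer isolates exit.

I would read the result as activation slowing STAT3's departure from the nucleus about twofold, with apparent rate constants falling from 0.14 to 0.07 per minute at the time you sample after interferon. That supports reduced export as a contributor to nuclear accumulation. It averages over phosphorylated and unphosphorylated molecules, and it doesn't distinguish among DNA binding, waiting for dephosphorylation and poorer recognition by the export machinery.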